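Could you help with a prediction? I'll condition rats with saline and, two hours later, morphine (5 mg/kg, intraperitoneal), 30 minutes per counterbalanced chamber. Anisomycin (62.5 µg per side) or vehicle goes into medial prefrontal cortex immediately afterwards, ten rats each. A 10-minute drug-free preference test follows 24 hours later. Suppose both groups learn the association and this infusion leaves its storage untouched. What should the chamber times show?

Place preference works because chamber cues acquire value during morphine exposure and later attract the animal on their own. Could the memory be retrievable only under morphine? That would require nearly complete state dependence, whereas morphine preference at this dose is routinely expressed drug-free. Both groups also undergo the same change of state, so it would not by itself mimic an anisomycin-specific deficit.

With learning and storage intact, both groups should spend more of the 10 minutes in the morphine-paired chamber than in the saline-paired one. The preference may be modest after a single pairing, but it should be similar in anisomycin and vehicle rats, apart from sampling variation.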